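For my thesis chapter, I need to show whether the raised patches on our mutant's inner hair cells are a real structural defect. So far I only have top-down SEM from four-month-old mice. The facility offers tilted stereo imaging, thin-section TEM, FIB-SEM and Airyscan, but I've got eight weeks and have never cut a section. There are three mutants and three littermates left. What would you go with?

I'd use Airyscan on one ear from each mouse and save the other for TEM cut by facility staff. Airyscan needs no sectioning, samples many cells, and shows inside the patches in tissue that has never been dried. Check your background too: wild-type FVB/NJ inner hair cells can develop an enlarged, knobbed cuticular plate by four months, mimicking pathological swelling on SEM. Other strains may differ, so let your littermates define normal.

First, reimage your existing stubs as stereo pairs, 6 to 10 degrees apart. That gives you patch height without using an animal, although it can't exclude a preparation artifact. Spend the same fortnight practicing whole mounts on spare wild types.

Collect all six mice together, as near four months as possible. For Airyscan, fix in 4% paraformaldehyde, decalcify in EDTA for two to three days, and stain with phalloidin and anti-spectrin. Both should fill a normal plate evenly, except at the old kinocilium site, but verify that in your littermates. Mount with spacers so you don't flatten the patches. Take stacks at about 0.15 µm steps through 20 to 30 cells per mouse at matched positions, then score side views blind, treating each mouse as one replicate. Aim to finish by week five.

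Fix the other ears in 2.5% glutaraldehyde, and book radial sections now. A normal older plate stays uniformly dense, while a defective one may be broken up or displaced sideways. TEM becomes the priority if littermates also have bumps, or if the patches lack actin, since phalloidin would miss a membrane bulge. FIB-SEM is worthwhile only if staff can deliver a cell or two in time.

Patches in all three mutants, visible by two methods and distinct in size or interior from any littermate bumps, would make a convincing chapter.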